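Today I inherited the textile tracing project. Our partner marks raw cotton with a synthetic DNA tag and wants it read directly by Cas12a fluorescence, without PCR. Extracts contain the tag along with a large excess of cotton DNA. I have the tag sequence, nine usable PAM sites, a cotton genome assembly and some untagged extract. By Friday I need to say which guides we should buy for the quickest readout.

I could simply count cotton sites with a PAM and a matching seed, then buy the guides with the fewest. But cotton is AT-rich, so that would steer me toward GC-rich seeds, which may stick longer at each false site. Even with identical counts, background can slow guides by severalfold different amounts.

What I need first is the makeup of the eight guide bases beside the PAM. I will look for about five or more purines, and then for little GC, as such seeds usually lose the least time. I must check that adenine is what keeps the GC low, because pyrimidine-rich seeds, especially uracil-heavy ones, usually lose the most. Afterward I can use the assembly to watch for common repeats.

I cannot assume this carries over, since the evidence is limited to AsCas12a with nanomolar target in mostly random backgrounds. I will buy three guides and run triplicates with and without untagged extract. After subtracting no-target wells, I will recommend the one with the shortest time to half-plateau in extract.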